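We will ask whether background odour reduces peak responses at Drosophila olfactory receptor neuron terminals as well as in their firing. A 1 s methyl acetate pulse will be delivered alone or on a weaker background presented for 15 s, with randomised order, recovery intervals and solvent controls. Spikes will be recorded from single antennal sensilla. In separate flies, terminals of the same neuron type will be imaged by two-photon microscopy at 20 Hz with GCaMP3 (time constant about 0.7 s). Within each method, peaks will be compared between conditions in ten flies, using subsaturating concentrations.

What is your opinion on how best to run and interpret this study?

Let's draw the firing response and pass it through a 0.7 s filter. Could that smoothing hide adaptation? A 1 s step reaches roughly 76% of its final height, but it does so in both conditions. If background halves the response, the filtered peak also halves. The 15 s background lasts over twenty time constants, so the indicator has ample time to follow it, and 20 Hz samples the peak comfortably.

Smoothing matters more if the response changes shape, because calcium peaks reflect firing over much of the pulse. To erase the effect, background would have to trim only the brief initial burst while sparing the rest. Adaptation generally lowers the later response too, so we expect at most a change in apparent size. We can check this by filtering our recorded spike rates with the same time constant.

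Next we mark the baselines. Background may raise both firing and fluorescence before the pulse, so an absolute peak can stay constant while the increment shrinks. We should take F0 before background onset and report both measures for each method. Subsaturating concentrations make an indicator ceiling unlikely.

We can run the study as planned, comparing background with no background within each fly and method. We expect the firing increment to fall. If the calcium increment falls too, the reduction is present at the terminals. If it is preserved while the filtered firing increment clearly falls, that supports different regulation of terminal calcium, which slow GCaMP3 kinetics would not explain.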